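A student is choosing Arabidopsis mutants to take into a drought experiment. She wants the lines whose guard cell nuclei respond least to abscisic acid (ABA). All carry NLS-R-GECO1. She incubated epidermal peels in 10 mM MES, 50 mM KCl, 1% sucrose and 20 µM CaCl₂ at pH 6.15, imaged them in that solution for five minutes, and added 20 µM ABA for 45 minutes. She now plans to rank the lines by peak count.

A hasty ranking could make a weak responder look normal, so she might discard the very line she wants.

**1. Why could the ranking mislead?**

Even alongside 50 mM KCl, 20 µM CaCl₂ can drive nuclear fluctuations. These add peaks regardless of ABA and raise the baseline, shrinking normalized amplitudes. ABA responses are also irregular, so the two are hard to separate afterward.

**2. How should she get usable traces?**

She should open fresh peels in the full solution for three hours in light, then record both baseline and ABA treatment without added CaCl₂. Five final minutes in 100 mM CaCl₂ will show whether silent nuclei have working sensors. She can then calculate (F − F₀)/F₀, with F₀ as the baseline mean, and rank lines by curve area and peaks of at least 0.5.

**3. What should she verify first?**

The evidence comes from one laboratory, so she should compare both buffers in full-length, vehicle-only recordings. Without calcium, traces should stay flat, and separate wild-type peels should still respond to ABA.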